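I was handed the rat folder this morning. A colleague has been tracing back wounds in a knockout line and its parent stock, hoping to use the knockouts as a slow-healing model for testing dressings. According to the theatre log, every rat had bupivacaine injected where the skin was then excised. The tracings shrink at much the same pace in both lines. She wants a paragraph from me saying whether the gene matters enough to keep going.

Ordinarily I would compare the curves and ignore anything both groups received, but that assumes the injection leaves their difference intact. Bupivacaine can drag out early closure for days and wipe out the normal animals' head start. A normal finishing date wouldn't reassure me, and extra rats treated identically wouldn't help.

The evidence I know for masking is in mice, and findings on the drug are inconsistent, so I need to test it in rats. I'll ask for both lines to be randomised together to saline or bupivacaine, with our vet picking other pain relief for everyone.

I'll express each tracing as a fraction of day 0 and add the five daily trapezoids, [f(t) + f(t+1)]/2, ending at day 5. That gives one number per rat. Then I want the knockout-minus-parent gap with saline, less that gap with drug, and its confidence interval. If the drug slows the parent stock and the gap contracts, that points to masking.

Today I can only write that we detected nothing under bupivacaine, which might be hiding a real defect.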